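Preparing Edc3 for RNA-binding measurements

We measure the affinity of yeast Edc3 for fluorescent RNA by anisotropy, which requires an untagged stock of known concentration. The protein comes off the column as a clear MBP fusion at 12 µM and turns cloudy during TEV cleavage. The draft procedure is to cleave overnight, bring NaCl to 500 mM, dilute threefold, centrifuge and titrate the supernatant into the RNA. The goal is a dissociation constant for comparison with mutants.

Replace the salt step with early arginine treatment. Edc3 condenses below 1 µM and its condensates resist salt and glycerol. Diluting to 4 µM is unlikely to clear them, so the spin can remove the protein and make binding appear falsely weak. Arginine dissolves them, possibly by competing for contacts that salt leaves intact.

1. Leave most of the stock tagged. Cleave small aliquots at working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Lower pH generally favors condensation.
2. Within an hour of clouding, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, keeping protein concentration equal. Include high salt and glycerol controls. Timing matters because day-old condensates need more arginine, and fibrillar material may never recover.
3. Inspect each tube by microscopy, save an unspun portion and centrifuge. On a gel, divide the cleaved Edc3 band intensity in the supernatant by that in an equal unspun volume. Choose the lowest arginine concentration giving a ratio near one.
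4. Confirm that TEV works at that concentration, then cleave the batch with arginine already present. Do not add RNA to slow aging, because it would contaminate the binding assay.
5. Keep arginine in all chromatography and clarification buffers, since removing it can restart condensation. Measure the final protein concentration.
6. Titrate the same day, holding residual arginine constant across all wells and blanks. Check for returning droplets, which distort anisotropy.
7. Repeat at a second residual concentration, because arginine may weaken native interactions. Check oligomer mass and aggregates, and ideally compare binding with protein that never condensed. A clear solution does not prove native folding.

These concentrations are starting points. The evidence comes from imaging a few proteins and does not establish yield, so repeat the gel check for each mutant.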